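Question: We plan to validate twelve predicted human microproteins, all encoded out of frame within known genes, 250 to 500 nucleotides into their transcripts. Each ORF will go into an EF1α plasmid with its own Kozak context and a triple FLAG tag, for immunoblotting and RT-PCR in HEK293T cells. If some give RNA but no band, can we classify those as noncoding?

Best answer: Your assay judges each natural message by a fragment placed behind a vector's leader. That is fair only if the fragment carries everything its start codon needs. Sequence much farther upstream can matter, for unexplained reasons, and without it ribosomes may skip the start.

Each candidate loses hundreds of bases in your design, so real microproteins could land on your noncoding list. How often is unknown, as the evidence comes from a single gene.

Call the negatives unresolved. An ORF that is undetectable alone can give a clear band with its native leader, in spite of the added upstream AUGs. Reclone each negative from its transcript's 5′ end, both intact and with upstream AUGs mutated, and compare protein and RNA against the short version. Stay with plasmid transfection, because the rescue can weaken with delivered mRNA and turn into a penalty in extracts. Verify each new band by mutating that ORF's own start.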